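When a cleanup rejects things by a property that part of the target also has, what remains is a skewed sample. I've just read two examples that share this logic, though no mechanism.

In population genetics, analysts often exclude variants carried by most individuals. Where genes don't recombine, these include mildly harmful mutations that rode along with useful ones. With that evidence gone, such passengers get counted as adaptations, and the estimate comes out too high.

In brain imaging, analysts cut out corrupted frames and then assess head motion from the rest. The worst movements are no longer in the average, so the data seem cleaner than they are. Counting each person's lost frames helps to expose the problem.

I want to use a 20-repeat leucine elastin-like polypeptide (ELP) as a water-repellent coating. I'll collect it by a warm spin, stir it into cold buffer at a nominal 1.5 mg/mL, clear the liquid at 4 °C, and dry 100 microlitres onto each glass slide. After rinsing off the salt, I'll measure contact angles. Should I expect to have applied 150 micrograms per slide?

I'm calculating from the input while using only what survives a selection, and that works only if the rejected portion contains almost no target. My cold pellet stands where the excluded variants and frames stood. If it contains ELP, I'll apply less than I think, and might dismiss a useful coating because the glass still wets.

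So I can't count on 150 micrograms. Short, hydrophobic ELPs can fail to disassemble even far below their assembly temperature, while longer relatives dissolve easily, and I'm well over the rough 0.4 mg/mL threshold. Since others get mixed results, I'll check a trial spin's two fractions on a gel. I'll minimize time above the transition, aim for 0.3 mg/mL, and bath sonicate on ice for 30 minutes before clearing. Then I'll measure the supernatant's concentration and adjust the coating volume.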